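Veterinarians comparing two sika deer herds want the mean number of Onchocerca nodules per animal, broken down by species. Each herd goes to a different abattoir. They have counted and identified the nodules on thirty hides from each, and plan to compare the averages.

Skinning divides a species' N nodules into H on the hide and C on the carcass. If a fraction f follows the hide, H averages f × N. A low count can thus mean few nodules or low f.

In red deer, f is high for O. jakutensis but low for O. flexuosa, which mostly stays in the back fascia. Those tendencies may not hold for sika or for both abattoirs.

Therefore measure H + C. Search paired hides and untrimmed carcasses, identify worms from both, and compare totals. Check f at each abattoir using H/(H + C) for each species.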